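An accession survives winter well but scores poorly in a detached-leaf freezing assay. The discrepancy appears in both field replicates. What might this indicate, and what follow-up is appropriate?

Most likely, the accession has a hardy crown but relatively tender leaves. In cereals and grasses, survival depends on the crown, so a plant can lose its foliage and still regrow. Agreement between replicates argues against a plot accident, although both may share a sampling date or freezer run.

Two other explanations deserve a look. It may harden late or deharden quickly, so you sampled it away from its peak. Timing matters especially for fluorescence in winter wheat and triticale, where freshly hardened leaves tend to predict survival less well than those that have had weeks of natural frost. Alternatively, it may have survived through snow cover, a prostrate habit or snow mould resistance, without ever facing severe cold. If the tender checks also survived, the field result says little about freezing tolerance.

First check the spring notes, since heavy leaf burn followed by strong regrowth supports the crown explanation. Then test leaves and crowns from the same fully hardened plants, alongside hardy and tender checks. For wheat or triticale at a cold site, do this in late winter, before spring growth, using undamaged leaves. For winter cereals, use about ten crowns per temperature at five steps from −8 to −20 °C, seed them with ice, and cool at 2 °C per hour. Thaw overnight in the cold, replant, and score regrowth after three weeks. Include unfrozen controls to reveal existing damage.

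Hardy crowns with tender leaves confirm a tissue difference. If both are hardy, repeat the leaf assay in early, middle and late winter. If both are tender, retest survival at an exposed site. Meanwhile, keep the accession and record the two traits separately.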